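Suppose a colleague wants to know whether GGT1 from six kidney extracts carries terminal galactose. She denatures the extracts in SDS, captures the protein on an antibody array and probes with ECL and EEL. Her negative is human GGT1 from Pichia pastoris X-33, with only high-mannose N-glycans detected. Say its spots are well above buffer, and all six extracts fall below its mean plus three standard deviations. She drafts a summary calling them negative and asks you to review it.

The negative control is brighter than buffer. ECL and EEL can bind this yeast-made GGT1, and with ECL it can even outshine a galactosylated form. A cutoff built on that signal can hide real positives, so the six calls are unsupported. Cross-reaction with mannose is one possible explanation, but O-linked sugars or associated yeast material could also be responsible.

Labs do not all get the same result, so she should establish how her own reagents behave. For each lectin, she should run the yeast protein, a known positive and buffer in triplicate at two or three inputs across her range, with an antibody probe to confirm equal capture. A usable control stays at background while the positive binds.

Wherever it fails, the first substitute to try is kidney GGT1 digested with β-galactosidase for ECL or α-galactosidase for EEL. She must verify the digestion and repeat the check on that material. She should withdraw the negative calls and rescore only against a control that passes, starting from its mean plus three standard deviations.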